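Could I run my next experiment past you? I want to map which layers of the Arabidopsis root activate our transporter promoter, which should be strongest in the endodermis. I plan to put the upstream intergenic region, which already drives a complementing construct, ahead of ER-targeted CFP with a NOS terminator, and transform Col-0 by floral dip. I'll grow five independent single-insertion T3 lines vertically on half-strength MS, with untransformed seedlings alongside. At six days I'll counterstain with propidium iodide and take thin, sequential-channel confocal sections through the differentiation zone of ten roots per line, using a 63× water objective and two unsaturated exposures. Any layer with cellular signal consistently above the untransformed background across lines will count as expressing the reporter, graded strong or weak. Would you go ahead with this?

With a strong endodermal signal expected, I first ask whether neighboring layers could look positive when they are not. Free fluorescent protein can move through plasmodesmata, but ER targeting should keep your CFP in the cells that make it. Optical spillover is also possible, particularly into the narrow pericycle. Thin sections with a 63× water objective should let you assign perinuclear ER signal to individual cells, and two unsaturated exposures help separate weak expression from the glow of a bright neighbor.

Autofluorescence is my next concern, because Casparian strips and xylem walls can emit in the cyan range. However, you are scoring cellular signal against untransformed roots, and wall fluorescence looks different from an ER network. Sequential acquisition should keep crosstalk with propidium iodide small.

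The counterstain itself deserves thought, since the mature Casparian strip blocks propidium iodide from entering the stele. Inner cell outlines may therefore be faint in the differentiation zone. The epidermis, cortex and endodermis should still be identifiable, though, and the pericycle can be located immediately inside them. That is adequate for mapping layers. Signal also weakens with depth, but six-day-old Arabidopsis roots are thin, and a coarse strong or weak grading asks little of the optics.

Could the construct give a misleading pattern? Insertion sites can impose ectopic expression, but consistency across five independent single-insertion lines makes that unlikely. The intergenic region might omit regulatory elements, although its use in a complementing construct supports its relevance. Stable CFP could also persist from an earlier developmental stage. Those points would matter more for claims about native protein distribution or transcriptional timing than for your stated criterion of reporter expression.

I would go ahead as planned. I am fairly confident that the risk of assigning expression to the wrong layer is low, because the reporter stays within its cell, the imaging can resolve adjacent layers, and your controls address the most plausible sources of false signal.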